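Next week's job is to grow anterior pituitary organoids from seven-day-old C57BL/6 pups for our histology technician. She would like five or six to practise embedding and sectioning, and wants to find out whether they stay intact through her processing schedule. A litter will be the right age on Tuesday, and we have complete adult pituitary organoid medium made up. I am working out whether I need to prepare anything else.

The age makes me pause, because day-seven cells give fewer primary organoids in complete adult medium than in a reduced recipe. That matters when someone is comparing formation between pups and adults, or needs as many neonatal organoids as the tissue can provide.

But she only wants five or six, and her result is whether the sections hold together. Complete medium does produce neonatal organoids, and a litter should comfortably cover that request. Nobody will interpret the number that form, so a second medium would add work without helping her.

I will dissociate the anterior lobes and seed several drops in our normal way, at 10,000 cells per 30 µl of 70% Matrigel, with 10 µM Y-27632 at the start. They will get the routine feeds. Once the organoids are large enough to handle, I will recover intact ones, including a couple of spares, and fix them as she prefers. On Tuesday I will use the complete medium we already have.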